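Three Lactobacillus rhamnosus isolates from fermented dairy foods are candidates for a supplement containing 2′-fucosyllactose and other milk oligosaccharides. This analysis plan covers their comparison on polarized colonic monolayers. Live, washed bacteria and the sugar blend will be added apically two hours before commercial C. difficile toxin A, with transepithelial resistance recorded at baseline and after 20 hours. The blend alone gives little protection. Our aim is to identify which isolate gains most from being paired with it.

Isolates will be ranked only after each has been titrated under challenge. A shared conventional dose could make all three appear inactive, because synergy can be strongest near 10⁵ cfu/mL and absent above 10⁷.

Each isolate will be tested at 10³, 10⁴, 10⁵, 10⁶, 10⁷ and 10⁸ cfu/mL, with and without the blend. Every run will include toxin alone, toxin with the blend, and toxin with 20% MRS broth as the reference.

With R defined as final over baseline resistance, protection is P = 100 × (R_test − R_toxin)/(R_reference − R_toxin). Synergy is P_combined − P_bacteria − P_blend. We will locate each isolate's maximum, widen any series that peaks at a boundary, and base the ranking on independent repeats.

Final pH, counts and cell viability will be recorded. Wells near pH 5 will be retained, since protection is compatible with that acidity. High toxin-free resistance will not qualify a dose, because overdosing may show only under challenge. The expected optimum comes from very few strains, so these curves take precedence over it.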